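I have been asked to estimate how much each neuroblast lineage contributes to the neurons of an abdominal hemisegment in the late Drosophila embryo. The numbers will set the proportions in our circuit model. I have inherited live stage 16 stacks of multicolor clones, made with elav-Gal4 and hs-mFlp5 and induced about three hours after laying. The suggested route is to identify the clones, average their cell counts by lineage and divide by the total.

Those fractions assume that I have every lineage, and all of each. Flybow recombination appears to wait until a neuroblast delaminates, often until after its first division. This early shock will therefore undersample late lineages, roughly a fifth of the set, and omitting them would inflate the other shares. More averaging cannot repair that.

I need a second cohort. Using one-hour collections at 25°C, I will keep one shock at stages 5–8 (2.5–3.5 hours) and give separate embryos theirs at stage 11 (6–7 hours), starting with 28 minutes at 37°C. Early lineages must be counted only in the early cohort, because by stage 11 they have already made several progeny.

Even then, my counts are lower bounds, since first-born neurons such as aCC, pCC and RP2 usually escape the label. I will check each lineage against dye-labeled references and use DiI labeling of single neuroectodermal cells wherever the model needs full counts.

The recombination timing is only inferred, so I will tally lineages by cohort and report remaining gaps before calculating any fractions.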